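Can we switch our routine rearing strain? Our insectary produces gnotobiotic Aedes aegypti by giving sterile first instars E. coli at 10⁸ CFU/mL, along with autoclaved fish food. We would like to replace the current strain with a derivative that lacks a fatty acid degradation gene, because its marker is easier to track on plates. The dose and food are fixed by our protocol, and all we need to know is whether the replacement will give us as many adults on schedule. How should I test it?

Most people would first rear larvae on the two strains side by side under the usual protocol, and that is the right test here.

This comparison can mislead when the aim is to learn whether a bacterial pathway contributes to development. A heavy inoculum can hide a contribution, probably because the added cells bring nutrients that bacteria would otherwise have to make from the diet. That question calls for a further test at about 10³ CFU/mL, with checks on proliferation and colonisation. You, however, only need the strain to work at 10⁸ CFU/mL. Any nutrients carried in with the cells will also be there in every production batch, so a low-dose arm would not change your decision.

1. Decide beforehand how much loss of yield and how much delay you could accept.
2. Grow and wash both strains in the same way, adjust them to 10⁸ CFU/mL, and verify the doses by plating.
3. Inoculate individually housed sterile first instars, giving each the same amount of food. Include uninoculated controls to reveal contamination.
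4. Run independent replicates with both strains in each. Five is a reasonable start, although a tight acceptance margin may need more.
5. Score daily for 14 days, recording adults, stalled larvae and deaths. Note the day each adult emerges.
6. Fit a binomial mixed model, `adult ~ strain + (1 | replicate)`, and estimate the difference in adult yield with its confidence interval. Compare emergence times too.
7. Switch if the intervals exclude an unacceptable loss or delay. If they are too wide to tell, add replicates.

Record the outcome as the strain's performance at 10⁸ CFU/mL on your fish food. That settles the rearing decision, while leaving open whether larvae benefit from the missing pathway under other conditions.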